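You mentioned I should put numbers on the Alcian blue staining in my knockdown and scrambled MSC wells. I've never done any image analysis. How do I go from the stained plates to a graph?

The easiest route is to extract the dye and read its absorbance, which needs no image analysis. Photograph the wells first, because extraction removes the stain. For monolayers, check at 20× with brightfield and phase contrast that the blue lies between cells, since MSCs can stain internally while depositing little matrix. If much is inside cells, both methods below can mislead, so instead graph the fraction of fields with blue matrix, scored blind, as a rough measure.

For a 24-well plate, add 250 µL of 6 M guanidine hydrochloride per rinsed well, seal and rock overnight. Read 100 µL duplicates at 600 to 630 nm, subtracting a guanidine blank. Ideally, normalise to DNA or cell counts from parallel wells, since knockdown can affect growth.

To keep the staining, photograph whole wells with identical settings instead. In Fiji, which is free, choose Split Channels, apply one fixed threshold to the red images and measure Area Fraction inside each well.

Either way, average replicate wells, then plot scrambled beside knockdown, with one dot per independent experiment (at least three) and lines joining each pair.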